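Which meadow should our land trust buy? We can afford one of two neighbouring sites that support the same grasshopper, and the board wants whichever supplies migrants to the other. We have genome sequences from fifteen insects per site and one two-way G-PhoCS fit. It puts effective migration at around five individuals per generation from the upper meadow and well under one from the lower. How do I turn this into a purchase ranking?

Most people would divide outgoing by incoming migration and buy the upper meadow. That ranking could flip with the random seed. Beyond about one migrant per generation, G-PhoCS can settle on different rates and directions for identical data, probably because so much mixing erases the evidence of origin. Your small estimate is therefore as doubtful as your large one.

Obtain at least three independently seeded runs. Within each, multiply each mutation-scaled migration rate by the receiving meadow's θ and divide by four to get Nm. Show the board every run, without averaging conflicting answers, and see whether near-zero FST confirms extensive exchange.

The cutoff is approximate and thinly tested. To check your own case, simulate your population sizes, divergence and sampling under one-way and balanced migration, with Nm from 0.01 to 10. Refit each dataset several times using your settings. Direction belongs in the ranking only if the real runs agree, simulated donors are identified, and balanced migration comes back balanced.

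Otherwise, describe the meadows as highly connected, with no identified source, and choose on habitat quality, threats and field demography.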